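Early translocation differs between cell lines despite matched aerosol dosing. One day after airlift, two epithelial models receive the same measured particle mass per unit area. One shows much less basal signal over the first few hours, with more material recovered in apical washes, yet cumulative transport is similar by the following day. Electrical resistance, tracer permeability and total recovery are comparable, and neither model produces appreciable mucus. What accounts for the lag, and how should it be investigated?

My best bet is a deeper layer of apical liquid on the slower model. One day after airlift, cell lines can differ severalfold in liquid depth despite similar resistance. A deeper layer dilutes the same dose and lengthens the path. Diffusion time rises with depth squared, so a 50 nm particle crosses 10 µm in seconds but needs hours for 500 µm. Particles would remain washable early and still arrive by the next day. This fits your pattern, but only changing the depth will show whether it is the cause.

Slower binding or endocytosis is next likeliest, followed by agglomeration in surface secretions. Slow intracellular transit fits less well, because that material would resist washing.

1. Check liquid depth at dosing time on unrinsed spares not used for barrier assays. Collect the liquid with a micropipette and calculate depth in µm as 10 × volume (µL) / area (cm²). Just 10 µL on 0.33 cm² averages 300 µm, and it pools at the rim. Below about 10 µm, use fluorescent dextran and confocal XZ scans. Add the depth your nebulizer deposits.
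2. Remove apical liquid from both models immediately before dosing, then add back equal, defined volumes to some inserts and recheck barrier integrity. If the gap closes and extra liquid recreates the lag, depth is the explanation.
3. If the gap persists, measure wash, cell and basal fractions at 0.5, 1, 2, 4 and 24 hours on separate inserts. Slower cell loading suggests binding or uptake, which a 4 °C binding comparison helps separate.
4. If prewashing alone helps, size particles in each model's apical wash to test for agglomeration.

For future comparisons, allow several more days at air interface, remeasure depth in case it still differs, and report it alongside early rates, since 24-hour totals hide the difference.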